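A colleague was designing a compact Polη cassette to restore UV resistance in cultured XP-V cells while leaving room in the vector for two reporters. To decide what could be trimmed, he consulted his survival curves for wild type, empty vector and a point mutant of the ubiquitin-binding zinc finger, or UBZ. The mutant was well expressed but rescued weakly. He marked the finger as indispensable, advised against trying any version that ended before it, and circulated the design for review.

The version he advised against is the one he most needs to test. His curves show what happens when Polη carries an altered UBZ, whereas his design depends on what happens when it carries none. Point mutants can accumulate poorly on chromatin despite normal total expression, and a nuclear-targeted truncation can rescue much better. He may have discarded a usable cassette.

He should express residues 1–511 with a nuclear localization signal appended to the C terminus. Because this cut removes the PCNA-binding box PIP2 near residue 707, a full-length PIP2 mutant belongs beside it and should behave much like wild type.

He also needs to learn what the short protein relies on. PIP1 and PIP3 lie near residues 443 and 483, and redundancy among the boxes can hide a need for the finger. Alanine substitutions at their conserved hydrophobic positions will give him a truncation with neither box and a full-length protein with all three disabled. Lower rescue by that truncation would support a UBZ contribution.

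For the entire panel, he should collect UV-treated and untreated cells, extract them with mild detergent, and treat the pellets with micrococcal nuclease. Blots of whole-cell, soluble, chromatin and insoluble fractions will show where each protein resides. Foci cannot settle this, as PIP2 mutants restore survival without them.

Next come survival curves in stable pools expressing similar amounts. The doses giving 37% survival yield the fraction of rescue lost, (wild type − construct)/(wild type − vector). Should the point mutant prove depleted from chromatin and worse than the truncation, he should judge the finger by the truncation versus the PIP2 control, expecting a partial cost. Should both load normally and rescue equally poorly, keeping the finger is justified.

Even a successful short cassette lacks RAD18-binding, REV1-binding and regulatory sites and may escape normal control. Support for it comes from ectopic expression in transformed fibroblasts and brief viability assays with caffeine, so he must confirm it under his intended conditions.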